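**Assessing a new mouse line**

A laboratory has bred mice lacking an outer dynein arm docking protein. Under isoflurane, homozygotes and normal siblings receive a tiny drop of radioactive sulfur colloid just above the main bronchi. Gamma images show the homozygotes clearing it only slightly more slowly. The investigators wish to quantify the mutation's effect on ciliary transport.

Such curves can arise because quiet exhalation sweeps mucus mouthward, sustaining about four-fifths of normal clearance despite immotile cilia. Airflow adds little when cilia work, so it cannot be subtracted as a constant. Instead, euthanize both groups by anesthetic overdose, confirm death, and immediately deposit tracer and image, keeping the bodies horizontal at 37°C. Report 100 × mutant slope/control slope over the first five minutes. Findings vary between laboratories, so verify that normal mice keep most of their clearance after death and that known immotile mice lose virtually all of it.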